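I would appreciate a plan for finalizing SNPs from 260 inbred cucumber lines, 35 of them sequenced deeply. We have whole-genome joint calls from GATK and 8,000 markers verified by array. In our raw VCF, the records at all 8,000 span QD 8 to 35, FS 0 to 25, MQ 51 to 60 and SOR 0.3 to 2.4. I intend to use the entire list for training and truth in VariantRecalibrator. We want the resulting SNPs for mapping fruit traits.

Go ahead with the entire list. A marker list needs trimming when some of its sites are poorly called in your own data. Those sites teach the model to tolerate artifacts, and a high-sensitivity tranche sets a low cutoff to preserve them. They would show up as QD < 2, FS > 60, MQ < 40 or SOR > 3. Your ranges cover every marker and cross none of those boundaries, so the ordinary workflow applies.

1. Save the 8,000 marker records as an indexed VCF, and declare it as a resource with training=true and truth=true.
2. Set its prior using Q = −10 log10(1 − p). For 95% confidence, enter 13.
3. Run VariantRecalibrator in SNP mode on the raw joint calls. Begin with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and confirm in the log that the model converged.
4. Run ApplyVQSR with the resulting recalibration and tranches files at 99.9% truth sensitivity. Keep the passing SNPs.
5. Make a benchmark from your 35 deep samples. Retain SNPs that pass the four hard filters above and have no missing calls, a minor allele count of at least two and heterozygosity no higher than 20%.
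6. For comparison, hard-filter a copy of the full callset. Set aside the SNPs it shares with the recalibrated set, because they would hide any differences.
7. Using the same 35 samples, compute principal components and linkage disequilibrium decay for each set's remaining SNPs and for the benchmark. If the recalibrated SNPs give smeared clusters or markedly faster decay, try a stricter tranche, such as 99%, and repeat the comparison.

These checks are indirect, and the benchmark is itself hard-filtered, so they indicate noise without measuring an error rate. If the clusters and decay agree well with the benchmark, take the 99.9% set into your fruit trait mapping.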